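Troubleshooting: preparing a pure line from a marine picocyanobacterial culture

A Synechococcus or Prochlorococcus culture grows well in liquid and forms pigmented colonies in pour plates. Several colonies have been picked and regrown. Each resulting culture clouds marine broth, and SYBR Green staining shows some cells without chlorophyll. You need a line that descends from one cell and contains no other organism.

The usual response is another pour plate, but contaminants often reach the new colonies too, probably by swimming through the soft agar. Liquid dilution recovers few clones because lone cyanobacteria often need chemical support from heterotrophs. Supply that support through a membrane instead.

Passage the culture during exponential growth until heterotrophs are below half of all cells, ideally below 10%. Prepare 0.3% low-melting-point agarose in seawater with Pro99 nutrients, 1 mM fresh sodium sulfite and 6 mM sodium bicarbonate. At 35°C, add 100,000 live Alteromonas cells/mL, then pour and cool.

Lay a 0.2 µm polyethersulfone filter on top and immediately apply 10 µL spots averaging 5, 2.5 or 1.25 cyanobacteria. Dry them completely in a laminar flow hood for 30–60 minutes, because contaminants swim and multiply in wet spots. Seal and incubate upright for four to six weeks.

Pick separate colonies from the most dilute spots, and repeat both purity tests before and after scale-up. Colony counts near the input support single-cell origin, while much lower counts leave it uncertain.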